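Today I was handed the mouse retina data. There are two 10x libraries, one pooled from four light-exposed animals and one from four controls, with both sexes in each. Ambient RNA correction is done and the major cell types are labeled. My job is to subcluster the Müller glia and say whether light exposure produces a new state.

Exposure and library are the same variable here, so a preparation quirk could pass for a state. My mitochondrial, ribosomal, sex and dissociation exclusions won't cover that. Cmss1 and Cdk8 look like ordinary genes, yet they can run high throughout one library, even after ambient correction. I'll add both, alongside Gm42418 and Malat1.

The evidence for those names is only observational, so I need to check our data before subsetting. I'll compare libraries within rods, bipolar cells, microglia and Müller glia, flagging genes that move the same way in all four with an absolute log2 fold change above 1. Unrelated strays join my list, while a coherent program like interferon signaling stays.

Then I'll select 3,000 variable genes in the glia, drop the listed ones, and scale the top 2,000 for PCA, leaving counts intact. I'll compare loadings, markers and library composition with and without exclusions. A believable state should survive with sensible markers and include both sexes, judged by Xist and Y-linked counts. Firmly attributing it to light will take replicate libraries.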